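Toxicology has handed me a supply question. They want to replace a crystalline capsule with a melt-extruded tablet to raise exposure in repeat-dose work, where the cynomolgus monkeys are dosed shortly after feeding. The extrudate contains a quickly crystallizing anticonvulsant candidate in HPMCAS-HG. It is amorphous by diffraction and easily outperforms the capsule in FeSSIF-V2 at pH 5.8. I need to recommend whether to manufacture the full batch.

HG is the granular counterpart of HF, so I expect the same reluctance to dissolve in mild acid. That matters because these animals' intestines reportedly sit at roughly pH 5–6 after food. Our result at 5.8 leaves most of that interval unexplored. At 5.0–5.5, the extrudate might absorb water, hold on to the drug and let it crystallize, erasing the reason for switching.

My decision will rest mainly on four otherwise identical lots of FeSSIF-V2, set to pH 5.0, 5.5, 5.8 and 6.0. Tablet and capsule each get three vessels per lot, plus FaSSIF runs to represent fasting.

I need the crystalline solubility, Cs, for all five fluids so that I can plot dissolved concentration as S = C/Cs. Each vessel must contain at least about twice Cs, or I could miss a failure to supersaturate. I'll use finished tablets and allow five hours at 75 rpm, since 150 rpm might break up a gel that I need to see.

Additional tablets will spend time in gastric fluid before transfer, as just one hour there can start crystals growing. All undissolved material goes for powder diffraction. If it is still amorphous, release may only be postponed. If it has crystallized, I can't rely on the less acidic lower gut to recover the benefit.

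Should S remain well above 1 everywhere, I'll be more comfortable with the switch. Should it stall near or under 1 in the two most acidic lots while the capsule ignores pH, I'll advise holding manufacture. Feeding could then cut AUC and Cmax and make the peak much later and less predictable, particularly if the residue is crystalline.

The supporting evidence is scant and may not carry over to our extrudate. I'll therefore ask for a fed/fasted crossover of tablet and capsule, sampled through 48 hours with several points between 8 and 24. If food delays the tablet far more than the capsule, I'll suspect the formulation.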